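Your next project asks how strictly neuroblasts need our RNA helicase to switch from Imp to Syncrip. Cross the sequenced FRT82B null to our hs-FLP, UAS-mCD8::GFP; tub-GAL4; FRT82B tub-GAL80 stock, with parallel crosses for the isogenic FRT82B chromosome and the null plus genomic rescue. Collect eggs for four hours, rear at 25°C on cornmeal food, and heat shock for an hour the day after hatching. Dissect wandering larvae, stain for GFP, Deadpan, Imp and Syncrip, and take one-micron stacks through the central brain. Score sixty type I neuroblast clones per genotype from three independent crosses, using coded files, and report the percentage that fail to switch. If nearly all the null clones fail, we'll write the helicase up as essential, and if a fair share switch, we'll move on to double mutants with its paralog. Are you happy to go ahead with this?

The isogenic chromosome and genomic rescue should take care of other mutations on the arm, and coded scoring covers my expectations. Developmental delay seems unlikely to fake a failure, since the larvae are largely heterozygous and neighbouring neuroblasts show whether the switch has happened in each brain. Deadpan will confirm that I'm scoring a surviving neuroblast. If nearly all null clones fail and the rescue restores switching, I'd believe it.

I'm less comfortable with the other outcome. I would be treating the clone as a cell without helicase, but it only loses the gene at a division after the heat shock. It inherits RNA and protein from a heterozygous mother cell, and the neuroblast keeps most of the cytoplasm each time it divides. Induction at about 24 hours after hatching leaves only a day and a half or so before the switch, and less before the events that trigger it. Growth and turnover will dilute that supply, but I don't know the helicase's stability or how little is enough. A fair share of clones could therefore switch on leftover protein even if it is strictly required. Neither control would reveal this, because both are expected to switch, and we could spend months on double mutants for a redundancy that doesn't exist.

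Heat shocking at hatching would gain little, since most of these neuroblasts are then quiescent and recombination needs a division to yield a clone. Leftover protein therefore needs a direct check, but that explanation assumes the gene was lost at all. What tells me that a green clone is null? GFP shows only that GAL80 has stopped acting. How often that happens without recombination can't be worked out from the cross. There is some experimental evidence, though not much, that central brain neuroblasts can silence an intact tub-GAL80, giving labelled lineages that remain heterozygous. These should switch normally and could pass for redundancy, and neither control would expose them.

I'll set up the crosses with two additions. I'll count labelled neuroblast clones per lobe, including empty lobes, in siblings reared identically without heat shock. Dividing by the induced count estimates the false fraction, although leaky FLP could inflate it. I'll also stain some induced siblings for helicase at about 50 hours to look for carryover. We move to the paralog only if switching clearly exceeds the false fraction and lingering protein doesn't explain the excess.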